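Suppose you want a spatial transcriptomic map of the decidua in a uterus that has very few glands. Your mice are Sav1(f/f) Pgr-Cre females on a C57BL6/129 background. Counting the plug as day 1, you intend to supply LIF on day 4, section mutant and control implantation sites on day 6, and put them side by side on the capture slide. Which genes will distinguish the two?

A map of an implantation site reflects how long the embryo has been attached, and these mutants cannot be rescued on the control schedule. Their uterus responds weakly to progesterone and approaches receptivity about a day late. Give LIF on day 4 and the rescue fails, leaving you little to section.

So inject at 09:00 on day 5, using 50 µg of GST-tagged mouse LIF from E. coli intraperitoneally. Confirm attachment with intravenous Chicago Blue in a separate group on day 6, alongside vehicle-treated mutants, since some implant unaided. For the slide, pair day 7 mutants with day 6 controls, or you will mistake a younger site for a defective one. Even then, expect impaired decidualization, with less Bmp2 and Wnt4 and vessels inside the primary decidual zone.

If you need those markers at control levels, put both genotypes through induced diapause and reactivate with estradiol and LIF. For your question about how the deciduas differ, inject on day 5 and map sites matched for time since attachment.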